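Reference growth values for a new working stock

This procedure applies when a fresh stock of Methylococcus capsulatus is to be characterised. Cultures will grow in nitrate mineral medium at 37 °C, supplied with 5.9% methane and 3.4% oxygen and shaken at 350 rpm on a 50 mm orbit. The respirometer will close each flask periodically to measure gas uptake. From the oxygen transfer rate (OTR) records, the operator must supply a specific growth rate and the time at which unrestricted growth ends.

1. Prepare several fills, such as 5, 12 and 20 mL. Their differences will show whether gas transfer sets the plateau.

2. Calculate each oxygen ceiling as the transfer coefficient times oxygen saturation under the feed gas. Use a shake-flask correlation covering osmolality, speed, orbit, flask diameter and fill. Expect actual plateaus 1–2 mmol/L/h below the prediction.

3. Record until all traces are level. If lags differ, align the exponential phases for comparison, so that a late start isn't mistaken for an effect of volume.

4. Identify the limitation. Attribute the plateau to oxygen transfer when larger fills slow earlier and settle lower, near their ceilings, and methane uptake remains well under its own transfer capacity.

5. Plot ln(OTR) against time and mark where the first straight rise ends. This is the step that matters most. Cultures in air usually reach oxygen limitation at a sharp corner, but these begin slowing roughly six to nine hours before they level off. The intervening stretch is called the shoulder. Its cause is unresolved, and the procedure doesn't depend on knowing it.

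6. If the bend is the same at every fill, vary nitrate and see whether it moves. Nitrate shortage also bends the curve, and does so earlier with less nitrate. This strain then fixes nitrogen and climbs more slowly to the same plateau. A normal plateau therefore cannot exclude shortage, and rounding alone cannot prove it.

7. Fit ln(OTR) = a + μt between the end of the lag and your mark. Extending the fit through the shoulder would underestimate μ, and using the plateau's start as the endpoint would be hours late.

8. Enter μ as the stock's growth rate and the marked time as the end of unrestricted growth, stating the fill to which that time belongs.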